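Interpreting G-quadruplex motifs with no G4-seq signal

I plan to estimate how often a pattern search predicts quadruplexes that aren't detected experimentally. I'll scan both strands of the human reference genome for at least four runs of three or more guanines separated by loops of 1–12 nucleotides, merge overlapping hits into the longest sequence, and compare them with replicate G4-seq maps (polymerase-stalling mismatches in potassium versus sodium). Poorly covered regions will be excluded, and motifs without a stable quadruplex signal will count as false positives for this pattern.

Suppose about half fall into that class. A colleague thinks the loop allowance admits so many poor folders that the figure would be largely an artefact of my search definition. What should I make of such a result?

Longer loops generally weaken quadruplexes, so allowing 12 nucleotides probably gives more failures than allowing seven. However, the quantity sought is the failure rate of this particular pattern, and poor folders admitted by it are exactly what should be counted. The objection would matter if the figure were applied to all pattern searches. Even then, long-loop motifs would have to account for nearly all the failures, which is unlikely because loop composition, competing hairpins and flanking sequence also affect shorter motifs.

The sodium reference is not wholly inert, since sodium also supports folding. A motif that stalled polymerase equally in both salts would be missed. Potassium usually stabilises quadruplexes considerably more, though, so such cases should be a minority, far short of half of all motifs. Excluding poorly covered regions removes the other obvious source of missing signal.

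The result can be taken as it stands: about half of the merged motifs from this pattern give no stable quadruplex signal under G4-seq conditions. The figure should be reported with the loop definition and detection threshold, and splitting it by longest loop, 1–7 versus 8–12, will show how much the allowance contributes. It does not establish that those sequences never fold in cells.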